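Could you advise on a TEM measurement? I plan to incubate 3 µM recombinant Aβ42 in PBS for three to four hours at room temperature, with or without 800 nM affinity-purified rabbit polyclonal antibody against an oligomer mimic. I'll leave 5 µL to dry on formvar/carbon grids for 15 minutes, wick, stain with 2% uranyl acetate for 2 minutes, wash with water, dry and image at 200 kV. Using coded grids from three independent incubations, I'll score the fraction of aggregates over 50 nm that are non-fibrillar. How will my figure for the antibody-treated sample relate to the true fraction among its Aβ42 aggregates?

Blinded scoring would seem to give the true fraction, provided that everything counted is Aβ42. However, 800 nM IgG is about 120 µg/mL, roughly nine times your Aβ42 by mass. Single IgG molecules fall below your cutoff, but drying and staining without a prior rinse can produce amorphous clumps over 50 nm. These resemble non-fibrillar Aβ42 and occur only in the treated sample, so coding and replication won't remove them.

Your figure will therefore probably overestimate the true fraction, by an amount that needs measuring. Prepare identical antibody-only grids, compare counts per area, rinse before staining, and identify Aβ42 by immunogold labelling with a non-rabbit antibody.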